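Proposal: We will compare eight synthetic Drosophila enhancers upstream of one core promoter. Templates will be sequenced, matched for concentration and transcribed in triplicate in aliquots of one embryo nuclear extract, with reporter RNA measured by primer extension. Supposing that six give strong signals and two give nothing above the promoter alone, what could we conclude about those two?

Review: Faulty or unequal templates are the obvious concern, but sequencing and matching take care of that.

The inference rests on a blank beside successful sister constructs, which can mislead if each construct is read in its own cells and nobody checks that they are there. A transgenic fly line may have lost or altered its target cells, so its blank needs an independent cell marker before it can mean inactivity.

That ambiguity requires living cells that can differ between lines, and this assay has none. Every template meets the same extract, whose competence the six positives would establish. Run the triplicates as planned, compare each design with the promoter alone, and report the two as having no detectable enhancer activity in this extract.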